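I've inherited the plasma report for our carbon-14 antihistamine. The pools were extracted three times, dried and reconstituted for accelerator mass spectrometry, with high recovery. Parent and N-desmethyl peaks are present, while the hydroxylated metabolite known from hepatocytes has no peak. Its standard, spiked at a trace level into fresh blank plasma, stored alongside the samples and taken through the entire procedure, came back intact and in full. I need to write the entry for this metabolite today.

What can I conclude from an empty stretch of chromatogram? It would mislead me if the metabolite fell apart in the freezer or during preparation. An N-hydroxymethyl compound, for instance, can become the N-desmethyl metabolite over repeated extraction and drying, and the radioactivity still adds up. With stability unknown, I would want LC-MS on minimally processed plasma before interpreting the gap.

Here, though, stability is known. The standard sat in the same matrix, for the same storage period, and went through every step. It was recovered as the intact compound, which tells me what total label recovery cannot. Had this metabolite been in the samples at a detectable level, it would have reached the column. There is no reason to thaw more plasma or to qualify the N-desmethyl value on its account.

I'll read the profile in the usual way, take the detection limit from the run records and report the N-desmethyl peak as measured. My entry will say, "The hydroxylated metabolite was below the detection limit in pooled plasma."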